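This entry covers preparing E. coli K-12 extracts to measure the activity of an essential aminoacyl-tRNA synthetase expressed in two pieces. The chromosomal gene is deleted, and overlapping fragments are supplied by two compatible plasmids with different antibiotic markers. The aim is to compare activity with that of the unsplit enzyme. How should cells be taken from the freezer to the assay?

It is tempting to use plain LB and let viability maintain both plasmids. However, viability requires only enzyme activity, which an intact gene would also provide. In budding yeast living on overlapping Tim44 halves, full-length protein can return after one nonselective night. Whether this bacterial split behaves similarly needs checking.

1. Include both antibiotics in all plates and cultures, including the last expansion, so that keeping the plasmids does not depend on the enzyme alone.
2. Divide several verified colonies between the same medium with and without antibiotics. Blot after one night and after a few passages. An intact band consistently confined to unselected cultures supports the precaution, while a band in both means that selection is insufficient.
3. Immunoblot every assay extract beside a full-length control, using antibodies that recognise both fragments and the whole enzyme. This detects intact protein whatever its origin.
4. Recheck after long passage, because cells can retain both markers and still carry an intact gene.
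5. Discard split extracts containing full-length enzyme, since it could inflate the activity, and restart from verified stock.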